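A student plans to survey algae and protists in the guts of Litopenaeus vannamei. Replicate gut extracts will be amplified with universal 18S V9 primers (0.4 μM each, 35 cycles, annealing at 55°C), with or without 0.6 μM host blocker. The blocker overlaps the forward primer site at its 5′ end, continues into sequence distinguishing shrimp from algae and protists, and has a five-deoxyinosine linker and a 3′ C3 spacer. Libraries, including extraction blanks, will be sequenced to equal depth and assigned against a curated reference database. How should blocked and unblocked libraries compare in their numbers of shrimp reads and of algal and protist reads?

Your read counts will reflect each template's share of the final amplicon pool. Gut extracts usually contain a great deal of shrimp DNA, which universal V9 primers amplify readily, so the host should take much of the unblocked libraries. The blocker competes with the forward primer on shrimp templates, and its C3 spacer prevents extension. At equal depth, reads lost from shrimp become available to everything else.

I would consider whether the shared primer sequence lets the blocker suppress algae and protists too. To erase the benefit, it would have to block them about as well as it blocks shrimp. That is unlikely, because stable binding depends on the shrimp-specific sequence as well as the overlap, and the weakly pairing inosine linker divides the oligo into shorter segments that are sensitive to mismatches. On non-host templates, the fully matched primer should generally win and be extended, despite the modest 1.5-fold excess of blocker. A few taxa with similar sequence could be underrepresented, but that should not reverse the overall result.

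You might also wonder whether non-host reads would rise even if the guts held almost nothing, since 35 cycles with the host suppressed can amplify trace contaminants. In that case you would see weak yields and the same taxa as in the extraction blanks. Guts containing food should supply far more template than that background, and your blanks let you check this.

Expect the blocked libraries to contain substantially fewer shrimp reads and more algal and protist reads, probably with additional rare taxa detected. Some shrimp reads will remain, and the size of the gain will depend on the starting host fraction and blocking efficiency. The increase reflects better sampling of the same extract, and the comparison is sound as planned.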